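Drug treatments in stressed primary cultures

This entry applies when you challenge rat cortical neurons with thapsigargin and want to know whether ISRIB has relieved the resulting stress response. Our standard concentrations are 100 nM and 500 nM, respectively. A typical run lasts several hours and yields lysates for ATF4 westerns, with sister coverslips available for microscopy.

1. Always measure neuronal protein synthesis alongside ATF4. ISRIB can bring translation partway back while ATF4 stays almost fully induced, so the western alone can hide its activity. Five hours into treatment, apply 50 µM homopropargylglycine for 30 minutes in medium lacking methionine, then click-label and image single neurons. Include cycloheximide to confirm that labeling reflects synthesis.
2. Accompany vehicle, stress, and stress-plus-ISRIB wells with stress plus 2 µM GSK2606414. Blocking PERK does suppress neuronal ATF4, so neither drug substitutes for the other.
3. Treat HEK293 cells from the same tube, because their ATF4 should fall if the ISRIB is good.
4. Score background-corrected nuclear ATF4 by MAP2 status at roughly 6 and 24 hours, because lysates mix neurons with ISRIB-sensitive glia.
5. Probe CHOP and heme oxygenase 1 to see whether downstream signaling continues.
6. Put the readouts on one scale with (stress − stress plus drug)/(stress − vehicle). Translation reversing without ATF4 indicates selective action.
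7. Recheck both outputs for every new culture type or stressor dose, since the supporting data are few and other groups' findings vary.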